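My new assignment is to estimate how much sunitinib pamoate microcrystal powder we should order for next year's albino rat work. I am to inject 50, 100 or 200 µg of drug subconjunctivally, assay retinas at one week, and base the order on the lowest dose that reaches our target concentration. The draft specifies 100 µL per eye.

I need to put every dose in 5 µL before estimating anything. With these crystals, 100 µL leaves rat retinal levels around twenty times lower at one week, so I could overorder badly or miss the target altogether. I can't just correct the numbers afterward, since that factor may not hold at every dose. At 50% loading, my three suspensions need 20, 40 and 80 mg/mL solids. I'll prepare each just before injecting, give 5 µL, and calculate the order from that curve.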